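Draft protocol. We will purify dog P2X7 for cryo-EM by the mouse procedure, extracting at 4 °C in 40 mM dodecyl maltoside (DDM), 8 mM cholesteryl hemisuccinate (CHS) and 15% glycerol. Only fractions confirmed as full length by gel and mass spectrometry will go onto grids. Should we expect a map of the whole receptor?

Comments. Clipped termini are the usual fear, but your fraction checks cover that. Less secure is the transfer of settings between materials, since whatever has different needs will underperform. In enzymatic tagging of accessible DNA, the temperature that suits unfixed nuclei sacrifices promoter signal in fixed ones, which do better hotter.

Here the inherited setting is sterol supply, and a mismatch could make dog P2X7 seem partly disordered. Human P2X7 requires more CHS than the rodent proteins, or its cytoplasmic density dwindles in an otherwise normal map. Whether dog follows human or mouse needs testing:

1. Extract matched portions in 40 mM DDM with either 8 mM CHS or the human working level, 17 mM.
2. Keep all later steps identical.
3. Classify a pilot dataset from each in 3D.
4. Adopt 17 mM if it raises the share of particles with cytoplasmic density.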